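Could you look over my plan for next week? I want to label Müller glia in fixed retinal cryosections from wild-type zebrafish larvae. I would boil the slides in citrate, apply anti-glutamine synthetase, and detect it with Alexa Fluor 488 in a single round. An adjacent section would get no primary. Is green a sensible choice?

Yes, it is. Green becomes ambiguous when fixed zebrafish retina carries YFP, which can remain fluorescent after citrate boiling or borohydride and be mistaken for antibody. Labs disagree on that survival, so people with such lines should check their own treated, unstained sections. Your larvae are wild type and have no reporter to survive.

Retrieve and stain as planned, photograph the no-primary section at matching settings, and apply your normal standards for antibody specificity. Go ahead with 488 and read the glial signal against that control.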